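After a night in 0.5% formalin, bacteria with a loose, amino-bearing capsule can still bind polyclonal antibodies strongly. Stained alive, they give weak, erratic signals, probably because the capsule comes off during washing. The general point is that a lethal treatment can spare a signal that gentle handling loses.

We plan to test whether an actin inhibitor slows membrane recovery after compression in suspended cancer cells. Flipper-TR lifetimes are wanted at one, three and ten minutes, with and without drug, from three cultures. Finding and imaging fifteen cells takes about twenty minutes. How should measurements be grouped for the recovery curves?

The measurement lasts longer than the state being measured. Insisting on living material then sacrifices information, although the detected feature might withstand preservation.

| Part | Capsule assay | Recovery assay |
|---|---|---|
| Feared treatment | Formalin | Paraformaldehyde |
| Feature detected | Antibody binding sites | Lipid packing |
| Loss while alive | Probable shedding | Relaxation |

Grouping live readings by their nominal times would understate the early response and could hide the drug's effect. The order of work differs, however: bacteria are fixed before staining, which is unvalidated for Flipper-TR.

Lifetime differences can persist in cells stained alive and fixed while perturbed, so let fixation time define each group. Stain with 1 µM probe for 40 minutes at 37 °C. Stop uncompressed and timed aliquots with 4% paraformaldehyde for 15 minutes, and plot each culture against its matching fixed baseline. Because the evidence covers one line, first confirm that cells fixed while swollen in half-strength PBS read higher than identically fixed isotonic cells.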